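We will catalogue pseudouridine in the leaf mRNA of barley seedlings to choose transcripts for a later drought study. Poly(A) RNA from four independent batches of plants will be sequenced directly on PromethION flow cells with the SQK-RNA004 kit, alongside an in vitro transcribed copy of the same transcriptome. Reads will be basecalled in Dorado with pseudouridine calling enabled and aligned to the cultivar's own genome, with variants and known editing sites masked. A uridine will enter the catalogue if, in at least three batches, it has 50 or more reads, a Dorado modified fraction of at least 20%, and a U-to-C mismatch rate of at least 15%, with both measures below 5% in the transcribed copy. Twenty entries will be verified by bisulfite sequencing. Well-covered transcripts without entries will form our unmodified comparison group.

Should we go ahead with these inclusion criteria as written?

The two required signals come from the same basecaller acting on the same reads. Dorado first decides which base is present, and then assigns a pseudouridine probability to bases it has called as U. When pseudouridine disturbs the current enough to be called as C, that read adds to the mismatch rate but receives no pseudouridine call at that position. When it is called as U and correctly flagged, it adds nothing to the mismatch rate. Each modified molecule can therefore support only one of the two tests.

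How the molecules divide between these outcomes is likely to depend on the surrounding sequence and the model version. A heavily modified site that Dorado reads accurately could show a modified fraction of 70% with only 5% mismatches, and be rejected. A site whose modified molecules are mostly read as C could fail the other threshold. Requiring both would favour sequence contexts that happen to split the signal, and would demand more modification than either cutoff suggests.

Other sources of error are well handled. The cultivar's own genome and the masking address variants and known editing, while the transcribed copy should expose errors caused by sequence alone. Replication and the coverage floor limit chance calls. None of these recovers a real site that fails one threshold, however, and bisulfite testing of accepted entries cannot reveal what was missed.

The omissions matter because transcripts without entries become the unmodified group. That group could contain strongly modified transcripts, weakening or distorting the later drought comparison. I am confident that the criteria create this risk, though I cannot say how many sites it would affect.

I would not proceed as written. The remaining question is whether mismatches deserve any say in admission. Requiring them, even at a lower cutoff, risks losing fully modified sites that RNA004 reads cleanly. Accepting them alone is also unsafe, because a C call does not identify its cause, and a different modification or an unlisted editing site would be absent from the transcribed copy too. Dorado's call is at least directed at pseudouridine, and the copy measures how often it is wrong in each sequence context.

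Build the catalogue on the Dorado fraction after subtracting that background, requiring 20% in at least three batches with the same coverage floor. Sites read mostly as C with little Dorado signal remain unresolved, so their transcripts should stay out of both groups until tested separately. Experience with miscalling on this chemistry differs between laboratories, and it may be stronger in your data. Before fixing the rule, compare the two signals at known pseudouridines, for example conserved sites in any residual ribosomal RNA reads.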